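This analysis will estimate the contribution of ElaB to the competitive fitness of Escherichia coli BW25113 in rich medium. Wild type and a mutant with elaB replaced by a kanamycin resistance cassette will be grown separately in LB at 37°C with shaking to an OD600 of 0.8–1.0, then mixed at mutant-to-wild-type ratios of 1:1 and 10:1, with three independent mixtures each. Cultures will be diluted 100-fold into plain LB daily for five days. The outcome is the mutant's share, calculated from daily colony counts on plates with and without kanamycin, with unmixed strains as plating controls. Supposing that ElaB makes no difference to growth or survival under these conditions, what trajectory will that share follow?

Let's recall what serial competition assays were built on: nearly identical bacteria that grow as separate cells and differ by a stable, almost neutral marker. BW25113 in shaken LB fits well. A chromosomal cassette is stable without selection, and our unmixed controls will show whether the mutant plates equally well with and without kanamycin.

Neutrality deserves a closer look, because we are comparing wild type with both a deletion and an insertion. The cassette costs something to express and could alter transcription of the neighbouring menaquinone genes. Each 100-fold dilution allows about 6.6 generations, giving 33 in total. To drag a 50% share down to 10%, we would need a disadvantage of nearly 7% per generation. A single-copy kanamycin cassette is more likely to cost roughly 1% or less, which at the upper end takes 50% to about 42%, and 91% to about 88%. Aerated cells rely mainly on ubiquinone, so a modest effect on menaquinone synthesis is unlikely to add much.

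The method also assumes that the competitors don't evolve during the test. Daily cycles in LB include hours of stationary phase, which can favour variants such as rpoS mutants. Five cycles give these limited time to rise from rarity, however, and they can arise in either strain. We might see one mixture wander late, but would not expect a consistent direction. Random drift is negligible with millions of cells transferred.

If ElaB makes no difference, we expect an essentially flat trajectory over the five days, near 50% for the 1:1 mixtures and 91% for the 10:1 mixtures, or wherever the measured day-zero shares fall. Counting noise may move individual points by roughly five to ten percentage points, and a slight marker-related slope is possible, but neither strain should take over.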